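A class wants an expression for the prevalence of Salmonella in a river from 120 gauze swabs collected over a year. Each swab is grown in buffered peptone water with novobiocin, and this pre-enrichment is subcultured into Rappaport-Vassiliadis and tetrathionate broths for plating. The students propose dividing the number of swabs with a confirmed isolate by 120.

Streak every pre-enrichment directly onto XLT-4 too, and count confirmed isolates from any route.

To see why, let p be the fraction of pre-enrichments holding culturable Salmonella. Both broths lose a share m of these, perhaps through stress, so broth-only prevalence is p(1 − m). Because m can vary seasonally, no fixed correction works.

With B broth-positive swabs and D positive only directly, report (B + D)/120, which may still undercount. Evidence on the size of m is thin, so track D/(B + D) monthly as a minimum estimate.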